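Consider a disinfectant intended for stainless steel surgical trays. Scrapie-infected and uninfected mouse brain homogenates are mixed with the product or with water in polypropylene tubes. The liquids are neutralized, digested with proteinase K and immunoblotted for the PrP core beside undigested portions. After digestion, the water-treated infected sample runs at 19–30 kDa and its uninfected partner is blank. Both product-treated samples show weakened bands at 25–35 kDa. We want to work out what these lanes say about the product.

Begin with what the enzyme can reach. When PrP is dried onto steel and digested there, resistant protein can survive without shifting, possibly because adsorption hides cleavage sites, although the evidence is limited. Here the material stayed liquid in plastic tubes, so the conventional reasoning applies.

Normal PrP in suspension is accessible throughout, so complete digestion leaves no band. Disease-associated PrP has a protected core and an exposed N-terminal segment, so complete digestion removes about 6–8 kDa. Bands starting at roughly 25–35 kDa therefore finish at roughly 19–30 kDa.

It follows that a valid positive needs a shifted core in the infected lane and an empty uninfected lane. The water-treated pair meets both requirements.

The product-treated pair remains at the starting size, and even normal PrP has survived. Digestion was therefore incomplete, perhaps because leftover disinfectant inhibited the enzyme. These lanes cannot yet measure efficacy. Remove or further neutralize the product, repeat until the uninfected sample clears, and compare the shifted core with the water control as usual.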